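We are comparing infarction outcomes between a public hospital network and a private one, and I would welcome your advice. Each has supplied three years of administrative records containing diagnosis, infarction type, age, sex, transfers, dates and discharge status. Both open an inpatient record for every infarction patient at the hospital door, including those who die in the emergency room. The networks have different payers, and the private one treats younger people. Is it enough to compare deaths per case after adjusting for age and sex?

Administrative rules decide whether a patient who dies soon after arrival ever appears in an inpatient file. When one network books those deaths as outpatient visits and another does not, the first gains an artificial advantage. Both of yours open the record at the door, so early deaths are captured alike and your usual calculation is appropriate.

Apply one diagnosis definition and one transfer rule to both networks. Keep stays of every length, including those ending on the day of arrival. Within each age and sex group, divide in-hospital deaths within 30 days by all cases. Weight these rates by each group's share of the combined patient population and sum them for each network. That deals with the private network's younger intake.

Report the two standardized rates and their ratio with confidence intervals. Then rerun the comparison for ST-elevation infarction alone and, separately, without transfers. Be cautious about calling either network better, because differences in severity, coding, discharge timing and prehospital deaths can survive this adjustment.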